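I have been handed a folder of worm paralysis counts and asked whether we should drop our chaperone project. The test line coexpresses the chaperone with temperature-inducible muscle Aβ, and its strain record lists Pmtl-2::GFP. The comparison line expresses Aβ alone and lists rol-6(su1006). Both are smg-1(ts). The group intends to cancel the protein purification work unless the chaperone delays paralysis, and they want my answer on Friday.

I will recommend postponing the decision until we run the chaperone line beside an Aβ-only strain with the same GFP marker and smg-1 background. Although Rollers move abnormally, they paralyze later than GFP animals with the same construct, so our current control could conceal a real benefit. I need the time to 50% paralysis in the chaperone line minus that in the GFP reference, calculated within each of at least three runs. The Roller lag is documented in few strains, so I cannot borrow a number to correct these counts.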